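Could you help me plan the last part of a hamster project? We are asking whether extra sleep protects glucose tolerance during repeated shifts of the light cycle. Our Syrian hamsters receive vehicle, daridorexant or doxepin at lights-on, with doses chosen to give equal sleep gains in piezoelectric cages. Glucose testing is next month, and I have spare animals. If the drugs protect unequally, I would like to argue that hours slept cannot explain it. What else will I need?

You will need EEG/EMG confirmation of those equal gains. Piezo cages can score a sedated, wakeful animal as asleep, especially under an antihistamine such as doxepin. Vehicle subtraction leaves that drug-specific error intact, so your doxepin group could simply be sleeping less.

1. Implant the spare hamsters and record EEG/EMG with piezo under all three treatments, keeping your doses, timing and lighting. Balance the order and allow washout.
2. Score wake, NREM and REM by the hour, with separate light and dark totals.
3. For each treatment and phase, take piezo minus EEG sleep as the bias. Then true gain = piezo gain − (drug bias − vehicle bias).
4. Estimate the differences between drugs in EEG total and NREM sleep. Unless the confidence intervals exclude a substantial share of the gain, retune the doses by EEG before glucose testing.

The supporting mouse evidence is thin, so borrow no correction factor. A confirmed match lets you call duration alone insufficient, although depth may differ. Otherwise, duration, architecture and direct metabolic effects all stay open.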